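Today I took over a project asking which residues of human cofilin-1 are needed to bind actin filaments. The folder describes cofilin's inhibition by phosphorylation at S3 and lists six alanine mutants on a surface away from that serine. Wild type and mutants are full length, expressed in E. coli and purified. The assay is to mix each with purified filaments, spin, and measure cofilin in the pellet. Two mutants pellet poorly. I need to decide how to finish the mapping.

These proteins were made in bacteria and are assayed with purified actin, so they never meet the kinases that phosphorylate S3. In animal cells, I would worry that a substitution had increased inhibitory phosphorylation and weakened binding indirectly. There I would measure phospho-S3 and repeat each mutant on an S3A background. Here the site is unphosphorylated in every sample, and those extra constructs would answer nothing. I'll compare the six mutants directly with wild type.

I'll titrate each protein against a fixed amount of filaments, keeping buffer and pH identical, and run both pellets and supernatants on gels. Tubes without actin will show how much cofilin sediments by itself. After subtracting that background, I'll divide pelleted cofilin by pelleted actin and compare the binding curves across independent repeats.

Misfolding could still explain the two weak binders, so I'll check their gel filtration profiles and thermal melts. If they are well folded and remain weak across the titration, I'll report those residues as important for filament binding and as likely contacts.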